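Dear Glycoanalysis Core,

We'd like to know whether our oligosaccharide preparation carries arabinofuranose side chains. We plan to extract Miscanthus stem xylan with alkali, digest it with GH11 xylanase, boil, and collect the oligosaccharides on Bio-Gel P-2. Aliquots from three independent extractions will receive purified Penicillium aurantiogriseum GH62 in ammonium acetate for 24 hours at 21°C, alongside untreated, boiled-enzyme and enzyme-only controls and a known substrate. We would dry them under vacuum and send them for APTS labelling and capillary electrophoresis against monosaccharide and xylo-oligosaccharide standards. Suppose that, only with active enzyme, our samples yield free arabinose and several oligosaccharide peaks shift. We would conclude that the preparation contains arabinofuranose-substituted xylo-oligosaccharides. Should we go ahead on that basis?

The inference depends on what else could produce free arabinose and shifted peaks only when the enzyme is active. GH62 enzymes remove alpha-L-arabinofuranose from singly substituted xylose residues, so the ring form is inferred from enzyme specificity. It does not matter that the released sugar equilibrates between forms.

Could the arabinose come from something other than xylan? Alkali can extract some arabinan, on which certain GH62 enzymes act weakly. However, GH11 would leave that polymer large, so it should mostly separate from the short oligosaccharides on P-2, and it would poorly explain shifts in several xylanase products. Contaminating xylanase in the GH62 could shift peaks but would not itself release arabinose. A false positive therefore needs two coincident faults, which seems unlikely with purified enzyme and a grass xylan.

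Next I consider whether the treated and control tubes differ in anything besides catalysis. Sugar carried in with the protein would appear in the enzyme-only and boiled-enzyme controls. Spontaneous cleavage of the acid-sensitive furanosyl bonds during APTS labelling would also appear in untreated material. Residual ammonium could compete with labelling, but the buffer is volatile and shared across the aliquots, and the known substrate would reveal a serious failure.

Branched oligosaccharides need not migrate like linear standards of the same size, so the ladder cannot establish their exact structures. Alkali also strips acetyl and feruloyl esters, and GH62 can leave doubly substituted xylose untouched. These limits would matter for assigning linkages or measuring total substitution, but you are claiming only presence.

I would go ahead as planned. If you see the stated pattern and the controls behave, I would be confident that the preparation contains arabinofuranose-substituted xylo-oligosaccharides, with little risk of a misleading positive.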